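Seeing that a designed protein stays helical when heated, you might decide that its grafted binding motif must be correctly presented. You could be badly wrong. Such proteins can bind feebly until a distant disulfide ties their helices together, possibly by correcting an arrangement that the folding measurement cannot see.

Now take algae kept in darkness. Their dark-adapted fluorescence ratio can stay respectable after measurable photosynthetic electron transport has stopped, because the ratio never tests sustained operation in light. Both measurements certify one requirement and leave a harder one unexamined.

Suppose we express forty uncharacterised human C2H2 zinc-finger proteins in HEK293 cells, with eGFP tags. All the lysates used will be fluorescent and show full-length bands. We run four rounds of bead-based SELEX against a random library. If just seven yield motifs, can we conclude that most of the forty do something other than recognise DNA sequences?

Our bands correspond to the helical fold, and our glow to the algal signal. Motif enrichment is the harder requirement. If we assume that all forty preparations are competent, we will blame biology for failures of preparation and undercount the DNA binders.

In fact, one in six is about what lysate ordinarily delivers, native host though it is. What no analogy could tell you is that wheat germ extract delivers about half, and E. coli-based translation about a tenth. Those figures are rough and their cause is unknown, so we have no equivalent of the disulfide to install.

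Remake the thirty-three as N-terminal eGFP fusions in an SP6 wheat germ system, allowing 5 µL per selection per cycle. Score enrichment, and confirm motifs independently or by replication. Next time, begin with wheat germ.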